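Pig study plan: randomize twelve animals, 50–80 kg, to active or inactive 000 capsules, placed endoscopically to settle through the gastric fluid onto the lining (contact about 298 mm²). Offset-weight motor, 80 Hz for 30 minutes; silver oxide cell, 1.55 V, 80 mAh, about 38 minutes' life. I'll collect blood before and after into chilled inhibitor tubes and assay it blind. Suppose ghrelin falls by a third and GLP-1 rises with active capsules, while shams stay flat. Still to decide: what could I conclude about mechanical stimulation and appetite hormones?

Let's take the place of the stomach lining. We feel the endoscope and some air, then a capsule settles on us, while the pig is sedated. All of that can shift hormones, but it happens in the shams too, and they stay flat. Only in the active group are we then shaken for 30 minutes.

Are we also being heated? The cell holds about 124 mWh, which over 38 minutes gives roughly 0.2 W, or 350 J per session. That would warm 100 mL of fluid by under 1 °C even with no losses. Right at the contact patch we might feel roughly a degree or two, but most of the shell sheds heat into stirred fluid, and our blood flow carries more away. That is milder than a warm meal and unlikely to cut circulating ghrelin by a third.

Are we still responding at sampling? Active GLP-1 lasts only a couple of minutes, but the battery outlasts the session, and a prompt draw into chilled inhibitors preserves the signal.

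We could reasonably conclude that gastric vibration lowers ghrelin and raises GLP-1 in these pigs, a pattern resembling the fed state. Whether that runs through vagal stretch receptors, or reduces eating, would be a separate experiment.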